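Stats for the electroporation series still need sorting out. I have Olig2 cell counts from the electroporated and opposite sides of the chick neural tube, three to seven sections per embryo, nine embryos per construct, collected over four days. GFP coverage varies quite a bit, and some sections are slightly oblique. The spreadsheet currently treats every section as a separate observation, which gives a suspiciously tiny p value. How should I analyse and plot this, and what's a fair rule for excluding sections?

Use the embryo as your unit, giving n = 9 per construct. Sections from one embryo aren't independent, so counting them separately makes the p value too small.

1. For each embryo, sum the Olig2 counts on each side across its usable sections, divide electroporated by opposite, and take log2. This preserves the internal control and treats halving and doubling symmetrically.
2. Fit a linear model to those values with construct and day as factors. Compare each construct with the GFP-only control, since electroporation itself can change counts, using Dunnett's correction if there are several. If a construct shared no days with the others, its effect can't be separated from day, and you'll need a side-by-side batch.
3. Plot one dot per embryo, coloured by day, with the mean, 95% confidence interval and a line at zero. Report the effect as a ratio or percentage change. A second panel joining each embryo's mean counts on the two sides shows whether the opposite side stays steady.

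For exclusions, write the rule down before reanalysing, and have someone apply it using only GFP and a nuclear stain, blind to construct and counts. I'd keep a section if it is intact, lies at the chosen axial level, and has GFP reaching the ventral region where Olig2 is normally expressed. For obliquity, a reasonable cutoff is a 15 to 20% difference in height between the sides, but if your construct affects growth, judge symmetry from the neighbouring somites instead. Slight tilt mostly adds noise, so keep those sections. Require at least two usable sections per embryo, report exclusions by construct, and show whether the conclusion holds with everything included.

Plot each embryo's ratio against ventral GFP coverage too, since patchy uptake dilutes real effects. Coverage can go in as a covariate unless the construct itself kills or displaces cells. A mixed model with sections nested within embryos is worthwhile mainly if you want to model coverage section by section.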